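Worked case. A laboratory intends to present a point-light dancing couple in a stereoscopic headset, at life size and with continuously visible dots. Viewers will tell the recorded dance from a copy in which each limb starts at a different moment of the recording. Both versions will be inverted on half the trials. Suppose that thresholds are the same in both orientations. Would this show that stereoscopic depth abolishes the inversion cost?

A vanished effect is being attributed to a new condition, using a comparison that might never have shown it. For an impairment to raise a discrimination threshold, it must erode what distinguishes the alternatives. Eroding what they share may change nothing.

Both dances contain normally articulated limbs, and may look about equally human. In fight displays with limited-lifetime dots, such pairs already give almost no inversion cost, probably because inversion degrades both members together. The headset could therefore receive credit for a property of the foil. Dancing and continuous dots lie outside the conditions in which this is known, so a pilot is needed.

The scheme more likely to reveal a cost desynchronizes the joints within each limb. Reduce every figure to three limbs of three joints, and draw three offsets spanning at most −kS/2 to +kS/2, where S is about 1.5 seconds and k sets the strength. Repeat these offsets in every limb, in independently shuffled order. For the matched control, assign one to each whole limb. Pilot both with stereoscopic depth switched off, looking for threshold ratios near two and one respectively. Once the within-limb scheme has produced a cost, switch depth on and test whether that cost shrinks.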